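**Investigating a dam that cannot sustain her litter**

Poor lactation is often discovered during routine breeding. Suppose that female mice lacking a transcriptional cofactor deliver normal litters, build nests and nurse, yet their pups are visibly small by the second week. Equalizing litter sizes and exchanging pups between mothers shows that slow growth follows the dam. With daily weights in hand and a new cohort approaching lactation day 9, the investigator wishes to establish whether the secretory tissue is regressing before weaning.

The most consequential decision is which glands to examine. Convention favors the inguinal #4 gland, which is large and easy to dissect. However, the five pairs are not interchangeable, and litter growth reflects their combined output. Severe involution of thoracic #3 can coexist with normal involution markers in #4. Both positions therefore require full analysis.

1. Keep a record of suckled teats and pup deaths. At necropsy, inspect and photograph all five pairs in place.
2. Remove and weigh #3 and #4 from every dam. Add any abnormal gland, with the matching gland from a control. Do not combine positions, exchange one for another, or reject a gland for looking shrunken or unused.
3. Fix one side and snap-freeze the other, using the same sides in both genotypes. Where the sides differ visibly, split each gland between treatments. Tissue for freezing must be cleared of muscle (#3) or the lymph node (#4).
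4. For each position, quantify alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein.
5. Compare genotypes position by position, counting each dam once. To test for a regional effect, calculate d = (#3 value) − (#4 value) for each dam and compare d between genotypes.

The diagnosis requires alveolar loss together with increased pSTAT3 and cell death and decreased pSTAT5. Abundant β-casein is no proof of adequate delivery. A negative result from #4 alone is reported as "involution not detected in #4". Normal findings at both positions strengthen the case for defects in milk composition, ejection or maternal care.

A regressed #3 calls for two checks. Suckling records help reveal local involution after teat abandonment, while virgin and late-pregnant glands distinguish regression from failed development.

The supporting evidence is limited and does not establish that #3 is always more vulnerable. The pattern must be determined in each line.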